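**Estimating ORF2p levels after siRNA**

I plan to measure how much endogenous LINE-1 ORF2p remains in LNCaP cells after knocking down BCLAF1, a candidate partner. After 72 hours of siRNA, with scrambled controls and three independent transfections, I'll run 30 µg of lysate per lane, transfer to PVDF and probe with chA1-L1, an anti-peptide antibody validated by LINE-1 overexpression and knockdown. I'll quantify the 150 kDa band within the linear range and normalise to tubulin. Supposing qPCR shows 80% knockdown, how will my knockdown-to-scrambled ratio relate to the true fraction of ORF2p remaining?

Consider what an ORF2p molecule goes through in these cells. It is translated very inefficiently from the second reading frame of LINE-1 RNA, so it starts out scarce. Over 72 hours, losing a partner could change its production or survival, and cold lysis with protease inhibitors should preserve that difference. But it then enters the gel as a minute part of 30 µg of protein. Endogenous ORF2p is generally below the reach of direct blotting, even where ORF1p is plentiful, so a readily quantified band is itself suspicious.

Now follow BCLAF1. It is far more abundant, and although its predicted mass is about 106 kDa, this highly charged, phosphorylated protein runs near 150 kDa. It lands on the PVDF alongside ORF2p, unfolded and exposing short sequences to an anti-peptide antibody. Given that difference in abundance, even weak cross-reactivity could supply nearly the whole band. Your siRNA would then remove the signal directly, mimicking a partner that stabilises ORF2p.

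The validation offers limited protection. Overexpression shows that the antibody can recognise ORF2p when there is plenty. A weaker band after LINE-1 knockdown is more encouraging, but could be indirect and does not identify the endogenous LNCaP band. Neither tubulin normalisation nor a linear response separates two proteins at the same position.

I expect your ratio to follow BCLAF1 protein and tell you little about ORF2p. With 80% mRNA knockdown, it might be roughly 0.2 to 0.4, depending on protein turnover, even if ORF2p is unchanged. Cross-reactivity is an inference you should test first: immunodeplete BCLAF1 from denatured, diluted lysate and see whether the band disappears, and probe recombinant BCLAF1 with chA1-L1. To measure ORF2p itself, try enrichment with targeted mass spectrometry, or use tagged ORF2p from a full-length LINE-1 construct, accepting that it is no longer endogenous.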